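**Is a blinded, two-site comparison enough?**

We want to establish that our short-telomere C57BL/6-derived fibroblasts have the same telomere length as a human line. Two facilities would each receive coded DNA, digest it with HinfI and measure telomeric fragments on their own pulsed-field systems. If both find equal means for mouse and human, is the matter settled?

**Best answer:** Each fragment arises from the last HinfI cut before a chromosome end, so it contains neighboring DNA as well as repeats. Both facilities will measure that total. In mouse cells like yours, it averages about 10 kb above the sequenced repeat median. Equal mouse and human fragments can mask much shorter mouse repeats, though how far that extends beyond one pair of lines is unknown.

Submit 10–20 µg of high-molecular-weight DNA per line for long-read telomere sequencing with NanoTelSeq, and base your claim on the median repeat lengths.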